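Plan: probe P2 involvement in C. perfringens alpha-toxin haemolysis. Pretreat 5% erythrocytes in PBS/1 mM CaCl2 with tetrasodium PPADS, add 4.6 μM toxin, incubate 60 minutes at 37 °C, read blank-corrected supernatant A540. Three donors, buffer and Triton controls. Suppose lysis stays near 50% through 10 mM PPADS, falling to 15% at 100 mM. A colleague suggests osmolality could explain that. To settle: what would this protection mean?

Your A540 reports haemoglobin released into the supernatant, so anything that keeps cells intact or stops the toxin binding will look like receptor blockade. The useful question is what 100 mM PPADS would do if P2 receptors played no part.

Each formula unit supplies four sodium ions and one large anion. At 100 mM, that ideally adds 500 mOsm/kg to PBS at roughly 290. Even allowing for substantial ion pairing, you would about double the osmolality or more. The erythrocytes would shrink, and the poorly permeant anion would oppose the swelling that precedes rupture. That could plausibly take lysis from 50% to 15%. At 10 mM, the addition is at most about 50 mOsm/kg, so protection appears just where the osmotic change becomes large.

The toxin also needs calcium to bind membranes. A hundredfold excess of a phosphate- and sulfonate-bearing anion over your 1 mM calcium could lower free calcium considerably, again protecting without any receptor. PPADS is strongly coloured too, so its blanks must be concentration-matched and within the instrument's range.

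Meanwhile, PPADS blocks sensitive P2 receptors at roughly micromolar to tens of micromolar concentrations. They should have been blocked well below 10 mM, where you see no protection.

I would read the fall as nonspecific protection, most likely largely osmotic as your colleague suggests, with calcium binding a possible contributor. It does not support P2 involvement, and the flat curve through 10 mM argues against a substantial PPADS-sensitive contribution at this toxin dose and time. To identify the cause, compare it with sucrose and sodium sulfate controls matched for measured osmolality, keep pH and free calcium matched, and add PPADS to a known lysate to check the readout.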